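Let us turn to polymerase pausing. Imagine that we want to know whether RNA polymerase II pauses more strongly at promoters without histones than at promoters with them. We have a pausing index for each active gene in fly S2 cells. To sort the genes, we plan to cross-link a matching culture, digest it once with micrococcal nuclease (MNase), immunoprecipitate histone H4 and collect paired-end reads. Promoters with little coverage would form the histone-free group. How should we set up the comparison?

A read appears in this experiment only if its DNA survives the enzyme, comes down with the antibody and passes our size filters. In cross-linked S2 cells, many promoters that look empty yield short, histone-associated fragments after light digestion. A nucleosome size window discards these, and pooled coverage buries them. Our histone-free group would therefore be a mixture.

The most important change is to include a very light digest. Use at least two MNase concentrations, tenfold or more apart, immunoprecipitate H4 from each, and retain small DNA in the libraries. Two concentrations score sites nearly as well as four, and these relative scores need no spike-ins.

Next, divide each library into fragments under 140 bp and fragments of 140–200 bp, confirming that the boundary falls just below the nucleosome peak. Convert each class to counts per million of its own total. Plot both around transcription start sites for the lightest and heaviest digests. We are looking for a short-fragment peak inside the trough that fades with more enzyme.

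Check depth by multiplying fragment count by 170 bp and dividing by mappable genome size. Aim well above 240 fragments per nucleosome overall and 1.3 for light-digest short fragments, because those depths still lose half or more of callable positions.

To sort individual genes, call positions from the light-digest short fragments. Keep those with at least five fragments and either no overlapping ordinary nucleosome or a fourfold normalized excess over nucleosome-sized signal. For each, regress log2(counts per million + pseudocount) on log2(MNase concentration). Correct the slopes for GC content by LOESS smoothing with span 0.1, and rank the most negative first. Plot slope against rank, scaling both to span 1, and keep sites until the smoothed curve's gradient drops below 1.

Now give promoters with short-fragment peaks their own histone-associated group, and compare pausing among these, the ordinarily occupied promoters and those showing neither signal.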